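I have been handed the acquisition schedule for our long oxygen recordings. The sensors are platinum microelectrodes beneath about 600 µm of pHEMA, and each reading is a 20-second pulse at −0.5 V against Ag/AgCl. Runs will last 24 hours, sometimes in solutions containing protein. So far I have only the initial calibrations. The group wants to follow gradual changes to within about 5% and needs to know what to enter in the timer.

My instinct is to wait a few minutes for oxygen to diffuse back and then pulse again. But replenishment does not guarantee a stable sensor. With this coating, repeated pulsing can raise the current magnitude, by something like two thirds in a day at two-minute spacing, against a few percent at hourly spacing. It would look like rising oxygen. The mechanism is unsettled, but what I need to ration is the number of pulses.

I will start from one reading an hour. Gel this thick takes nearly 40 minutes to register 90% of a step, so I lose little. Catching brief events would require a faster membrane.

If the group wants more points, the interval must be at least kT/E, where k is percentage drift per pulse, T is run length and E is tolerable percentage drift. Taking k as 0.1 gives 0.1 × 1,440 / 5, or about 30 minutes, which uses nearly our whole error allowance.

That scaling rests on little evidence, so I need our own k. I will run at least three sensors half-hourly and another three hourly for the full 24 hours, in protein-free buffer at fixed oxygen and temperature. For each, I will average the last 5 seconds of every pulse, regress the magnitude against time, and calculate k = 100 × slope × interval / initial magnitude. Agreement between groups would support counting pulses.

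If drift or spread is too large, I will lengthen the interval. Heavily pulsed sensors drift apart, so a common correction would serve poorly.

I will also bracket each real run with air-saturated readings. A gain points to pulsing and a loss to fouling. Since these can cancel, I will test fouling separately, with sparse pulses in our protein solution beside a buffer control. Any change of coating, potential or pulse length means measuring k again.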